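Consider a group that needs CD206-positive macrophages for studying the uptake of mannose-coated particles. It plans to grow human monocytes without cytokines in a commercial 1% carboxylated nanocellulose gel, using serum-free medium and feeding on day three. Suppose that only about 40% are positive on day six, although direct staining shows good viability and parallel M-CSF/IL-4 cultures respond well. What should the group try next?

Unhealthy or unresponsive monocytes are the natural suspects, but the viability stain and cytokine control argue against both.

The untested assumption is that one charged scaffold can stand for its whole class. When an effect is credited to a general property, troubleshooting tends to supply more of that property. Such efforts can be wasted if the response depends on which chemical group provides it.

In this case the group might thicken the gel, or try sulfated fibrils as another source of negative charge, and finally decide that cytokines are indispensable. Yet 40% is ordinary performance for carboxylate. Sulfate does worse, at about 25%, which is little above unmodified cellulose. At similar stiffness and substitution, phosphate reaches about 80%. No established mechanism accounts for this ranking, so it must be taken as a fact about these cultures.

The next step is to change the surface group to phosphate. Obtain phosphorylated wood nanofibrils at 0.5%, carrying about 0.84 mmol/g, and autoclave them for 15 minutes at 121°C. There is no need to match the old 1% solids, because this gel has similar stiffness at half the concentration. Combine 19 volumes with one of 10× PBS, and then 20 volumes of the result with one of concentrated cells, so that little dilution occurs. Run it beside the old gel with the same donor's cells. The positive fraction should roughly double, which needs confirming for each new supply before particle work begins.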